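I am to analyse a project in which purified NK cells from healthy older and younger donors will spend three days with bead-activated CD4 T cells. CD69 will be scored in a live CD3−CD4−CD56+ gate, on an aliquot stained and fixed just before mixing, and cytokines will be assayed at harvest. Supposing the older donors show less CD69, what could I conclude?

My gate trusts certain markers to belong to one lineage, and such trust can fail in a new setting, putting cells under the wrong name. A mouse Cdh5-Cre line meant to mark vessel lining also marks sensory neurons, probably through brief embryonic activity.

The danger with NK cells is that, among activated T cells, they can acquire CD3 and stain dimly for CD4. The gate then discards real NK cells, probably the more activated ones. For CD69 at harvest, I would need to identify them by a dye applied before mixing.

But that requires contact, and my aliquot is fixed before the two populations meet. I'll keep the usual gate and, if the difference holds across donors, conclude that the older group's NK cells enter the culture with less CD69.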